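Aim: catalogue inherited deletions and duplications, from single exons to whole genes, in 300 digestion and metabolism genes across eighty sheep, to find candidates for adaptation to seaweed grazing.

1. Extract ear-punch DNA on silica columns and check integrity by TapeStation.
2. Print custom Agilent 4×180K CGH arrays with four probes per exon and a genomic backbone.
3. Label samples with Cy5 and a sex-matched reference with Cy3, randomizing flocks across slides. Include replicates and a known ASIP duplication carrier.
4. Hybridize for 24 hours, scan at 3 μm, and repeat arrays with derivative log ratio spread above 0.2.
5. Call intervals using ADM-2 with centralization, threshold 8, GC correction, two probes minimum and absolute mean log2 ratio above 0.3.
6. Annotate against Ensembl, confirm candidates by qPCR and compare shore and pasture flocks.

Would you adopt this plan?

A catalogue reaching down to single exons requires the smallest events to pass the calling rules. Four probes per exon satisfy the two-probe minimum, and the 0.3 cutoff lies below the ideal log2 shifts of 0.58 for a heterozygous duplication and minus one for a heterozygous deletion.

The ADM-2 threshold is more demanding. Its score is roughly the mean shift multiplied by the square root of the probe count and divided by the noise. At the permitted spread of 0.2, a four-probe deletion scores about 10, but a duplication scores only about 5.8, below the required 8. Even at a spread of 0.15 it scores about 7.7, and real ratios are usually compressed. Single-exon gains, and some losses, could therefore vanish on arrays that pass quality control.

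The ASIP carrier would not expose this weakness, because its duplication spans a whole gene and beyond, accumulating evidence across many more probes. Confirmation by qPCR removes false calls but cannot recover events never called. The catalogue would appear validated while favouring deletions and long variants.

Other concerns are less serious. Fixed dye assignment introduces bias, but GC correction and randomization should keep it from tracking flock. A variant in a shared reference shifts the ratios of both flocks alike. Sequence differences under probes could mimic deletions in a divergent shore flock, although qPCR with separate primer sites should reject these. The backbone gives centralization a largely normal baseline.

When, then, does threshold 8 separate true calls from false ones? It does little harm when variants span dozens of probes or arrays are very quiet. It fails when real events are short, because the score rewards length: an artifact of only 0.32 across forty probes scores about 10, beating a true four-probe gain. Crowding more probes onto a short exon is no sure cure, since overlapping probes share errors. Amplitude discriminates better, as real single-copy changes approach +0.58 or −1 and shallow artifacts seldom do. That would not hold for mosaic or tumour samples, but these variants are inherited.

The plan should be adopted with two changes. First, lower the threshold to 6, keeping the two-probe minimum and 0.3 cutoff. Second, review each profile by probe amplitude before qPCR, requiring about a third of an interval's probes to reach +0.5 for gains or −0.8 for losses, and relaxing these values if confirmed variants show compressed ratios. That review should include uncalled exons, since some real gains will still score below 6.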